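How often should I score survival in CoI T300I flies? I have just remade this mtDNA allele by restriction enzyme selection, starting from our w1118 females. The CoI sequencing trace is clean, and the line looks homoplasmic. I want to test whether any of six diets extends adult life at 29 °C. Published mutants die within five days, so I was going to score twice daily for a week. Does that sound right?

Sequence CoIII before fixing that schedule, because your flies will probably live about as long as controls. The five-day death requires leucine at CoIII residue 109, which the original mutant's mtDNA happened to carry. Most stocks, including the w1118 that has been checked, have proline there, and it restores essentially normal lifespan. Neither variant harms flies alone, and your CoI trace cannot distinguish them.

Compare your line's entire mtDNA coding region with the original mutant's, since stock names are no guarantee. If you find proline, save the line as a suppressed comparison and remake the allele. Crossing it to leucine males will not help, as mtDNA is maternally inherited.

Start from the original maternal lineage or a close match homoplasmic for leucine. The original donor was a germline driver stock, so test your drivers. If one qualifies, cross its females to enzyme-carrying males and continue through daughters. Verify both sites and homoplasmy, then backcross the mutant and a donor control to the same nuclear background. Let a small trial at 29 °C set your scoring schedule.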